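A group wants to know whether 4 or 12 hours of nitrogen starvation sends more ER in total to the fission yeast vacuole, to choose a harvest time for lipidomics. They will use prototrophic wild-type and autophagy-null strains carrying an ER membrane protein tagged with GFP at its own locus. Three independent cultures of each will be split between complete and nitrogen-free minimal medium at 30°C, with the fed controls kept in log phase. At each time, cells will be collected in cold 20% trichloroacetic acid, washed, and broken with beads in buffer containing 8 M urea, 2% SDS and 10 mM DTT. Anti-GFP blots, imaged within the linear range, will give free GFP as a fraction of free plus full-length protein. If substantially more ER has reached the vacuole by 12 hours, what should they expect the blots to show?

Free GFP appears because vacuolar proteases destroy the ER protein while largely sparing the tightly folded tag. The released GFP therefore accumulates, and its share of the total signal reflects delivery up to the moment of harvest. Even if delivery slowed after 4 hours, that share should keep rising as long as the fragment persists.

Cleavage outside the vacuole would break this connection, but there is little opportunity for it during extraction. Cold trichloroacetic acid stops proteases before the vacuoles are broken, and urea and SDS keep them denatured while dissolving the full-length membrane protein. DTT can stress the ER of living cells, but here it meets only dead ones. Any cleavage in life that does not require autophagy should show in the null strain, and keeping the fed cultures in log phase prevents them from starving unnoticed.

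Fission yeast divides about twice after nitrogen is withdrawn, so could the early signal be diluted by 12 hours? Division shares both forms of the protein among daughters without changing their ratio in the culture. New synthesis or proteasomal loss of the full-length protein could shift that ratio, but little net growth is possible without nitrogen, and these prototrophs need no supplements that might provide it. Hiding a substantial increase would take strong induction of the reporter or rapid destruction of free GFP, and nothing given suggests either. Slow turnover of the fragment would narrow the difference without being likely to erase it. Imaging in the linear range protects the ratio, and three cultures will show its scatter.

The design is sound as it stands, and the direction of the result can be predicted with good confidence, although its size need not match the increase in ER exactly. If substantially more ER has arrived by 12 hours, starved wild-type cells should show a clearly higher free GFP fraction at 12 hours than at 4, with little or no free GFP in the fed controls or the autophagy-null strain.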